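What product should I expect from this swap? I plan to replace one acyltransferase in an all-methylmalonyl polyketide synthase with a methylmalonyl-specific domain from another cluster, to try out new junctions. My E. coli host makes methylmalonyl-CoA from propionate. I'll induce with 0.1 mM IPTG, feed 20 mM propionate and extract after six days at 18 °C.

Best answer: You're feeding a single precursor, so first ask whether the new part needs anything else. A capable system can look inert when its supplies omit something, much as retinal pigment cells show a light-induced rise in nitric oxide signal with pyruvate but none in bare buffer.

That trouble requires an unmet demand. A malonyl-specific swap creates one: malonyl-CoA is so scarce in propionate-fed E. coli that methyl product can dominate until you add the importer MatC, the ligase MatB and malonate.

Your incoming domain, however, wants methylmalonyl-CoA, as do all its neighbours, and that is exactly what your feed provides. If the junctions work, expect the parent's fully methylated product, though possibly less of it. Use 20 mM propionate as planned, grow the parent alongside, and compare absolute titres.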